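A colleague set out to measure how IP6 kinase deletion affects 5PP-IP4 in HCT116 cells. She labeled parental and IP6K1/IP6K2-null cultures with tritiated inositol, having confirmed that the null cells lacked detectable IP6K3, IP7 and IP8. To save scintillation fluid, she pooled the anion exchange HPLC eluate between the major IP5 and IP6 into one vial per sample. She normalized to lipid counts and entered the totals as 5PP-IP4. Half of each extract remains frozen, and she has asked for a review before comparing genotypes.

The frozen extracts need to be rerun, because each vial combines two peaks that can respond in opposite directions. The first contains I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5 and tends to increase without IP6Ks. The second, at the 5PP-IP4 position, can lose most of its counts. Their sum could suggest little change, leading her to dismiss a real IP6K product as contamination.

She should locate both with standards, collect small fractions across the region and total each peak on its own. After lipid normalization, she should divide the null value for the second peak by the matched parental value. Subtracting this ratio from one estimates the IP6K-dependent proportion. At least three independent labelings are needed.

Her spreadsheet heading also claims too much. Even a well-resolved peak is likely to retain some signal in null cells. Given her controls, this does not by itself indicate surviving kinase, and she should call it unidentified co-eluting material. Should that material rise after deletion, the calculation will understate the dependent proportion. This behavior has not been established across cell lines and gradients, so her reruns must determine the size of the fall.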